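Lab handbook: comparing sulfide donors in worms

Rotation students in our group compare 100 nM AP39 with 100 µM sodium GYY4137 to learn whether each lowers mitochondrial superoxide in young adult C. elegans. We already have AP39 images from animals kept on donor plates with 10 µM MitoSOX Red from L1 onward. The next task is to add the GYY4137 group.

1. Keep GYY4137 off the dye plates. It can quench MitoSOX, producing dark worms that falsely suggest superoxide has vanished. Success with AP39 does not establish compatibility for another donor.
2. Check each donor without worms, because evidence on interference is scant. Compare vehicle, donor, dye with vehicle, and dye with donor on seeded plates and in superoxide-generating buffer. Reject co-exposure if (dye with donor − donor alone) / (dye with vehicle − vehicle alone) is consistently below one.
3. Grow all groups afresh at 20°C without dye, so that their handling matches. Wash three times in M9 to remove external donor.
4. Stain in darkness on donor-free 10 µM MitoSOX plates. Pilot this unvalidated procedure to find the shortest adequate time, since treatment effects may fade.
5. Allow one hour on plain seeded plates to clear gut dye, then image terminal bulbs at fixed settings.
6. Include controls given donor just before washing, since dimming there suggests carryover.
7. Verify decreases with another redox readout and measure membrane potential, because depolarized mitochondria take up less dye.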